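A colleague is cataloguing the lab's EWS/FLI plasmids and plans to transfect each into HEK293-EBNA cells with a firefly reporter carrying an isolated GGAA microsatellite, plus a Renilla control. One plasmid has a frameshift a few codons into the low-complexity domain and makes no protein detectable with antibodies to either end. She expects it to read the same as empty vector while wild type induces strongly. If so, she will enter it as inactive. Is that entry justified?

Yes, the entry is justified. A blank reading on an isolated microsatellite deserves suspicion when the cells contain a mutant protein with a weakened low-complexity domain. The tyrosine-to-alanine mutant DAF, for example, looks nearly dead on the isolated repeat, yet matches wild type on the native NR0B1 promoter and is partly active in A673 sarcoma cells. Any expressed domain mutants in her collection should therefore be tested on the native promoter as well as the repeat.

This plasmid, however, has an early frameshift and yields no detectable protein. No promoter context can compensate for a protein that is absent, so a second reporter would not change the verdict.

She can run the assay as planned, with wild type and empty vector on the same plate. For each well, she should divide firefly by Renilla, then divide by the same ratio for empty vector. With a value near 1 and good induction by wild type, she should catalogue the plasmid as inactive and note that it produces no protein.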